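Microscopists tend to assume that a larger measuring region gives a more trustworthy trace. In fly follicle cells, however, the enzyme myosin phosphatase repeatedly shifts into one patch from the surrounding surface. Outline the entire surface and gains balance losses, so the enzyme seems to sit still.

Bone scans can be similarly overinclusive. A gene deletion may reduce healing at the rim and outer face of a mouse skull wound, yet barely alter a total dominated by old bone and inner growth. Both measurements cover more ground than the effect does.

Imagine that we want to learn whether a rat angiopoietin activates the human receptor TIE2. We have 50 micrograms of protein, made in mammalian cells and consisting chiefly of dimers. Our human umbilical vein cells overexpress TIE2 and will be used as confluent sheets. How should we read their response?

Here too, the whole may be much larger than the part that changes. Weak angiopoietins can activate receptor only at cell-cell junctions, our equivalent of the patch or wound rim. Blotting includes all the rest, probably diluting the response as in the skull, so a working ligand could appear species-restricted.

We should withhold that verdict until we have measured the junctions themselves. That means an hour's stimulation at a few hundred ng/mL, vehicle and angiopoietin-1 controls, and staining for phosphorylated and total TIE2. Within several hundred blindly outlined contacts per condition, we subtract background and divide the first signal by the second. A consistent increase over vehicle in three independent experiments establishes activity.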